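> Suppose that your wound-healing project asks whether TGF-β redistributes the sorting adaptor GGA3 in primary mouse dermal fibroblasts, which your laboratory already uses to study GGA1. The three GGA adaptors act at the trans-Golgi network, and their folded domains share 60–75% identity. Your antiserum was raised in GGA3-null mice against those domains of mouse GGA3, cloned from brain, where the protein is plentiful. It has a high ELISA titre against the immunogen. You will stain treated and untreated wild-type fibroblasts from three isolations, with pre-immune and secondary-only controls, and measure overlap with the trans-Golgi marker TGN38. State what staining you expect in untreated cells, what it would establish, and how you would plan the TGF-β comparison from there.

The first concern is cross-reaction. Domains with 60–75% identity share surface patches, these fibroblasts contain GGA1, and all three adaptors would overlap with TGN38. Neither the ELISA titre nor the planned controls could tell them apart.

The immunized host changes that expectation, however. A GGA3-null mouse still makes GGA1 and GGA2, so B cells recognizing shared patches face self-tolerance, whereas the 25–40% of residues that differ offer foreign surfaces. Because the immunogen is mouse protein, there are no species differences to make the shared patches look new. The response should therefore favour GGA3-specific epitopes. That preference does not amount to specificity, though. B cell tolerance to intracellular proteins is often incomplete, and immunization with a partly foreign relative can activate the surviving clones.

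The image also depends on how much of each antigen is present. These fibroblasts are already used for GGA1 work, while nothing stated shows that they make GGA3, and abundance in brain cannot fill that gap. If GGA1 bound at only 5% efficiency but were a hundred times more plentiful, it would supply over 80% of the signal. With no GGA3, any Golgi staining would come from something else, however strongly the serum favoured its target.

A juxtanuclear ribbon overlapping TGN38 is thus a reasonable expectation, but it may well represent GGA1. It would show that the serum labels the trans-Golgi region and would support no localization claim for GGA3.

The TGF-β experiment should wait until the signal has been identified. Expression should be checked by blotting the fibroblasts for all three GGAs, with brain as the positive reference. Fibroblasts from the null line should then be stained beside wild-type cells under identical conditions, both treated and untreated. Detectable GGA3 and staining that vanishes in null cells would justify the paired comparison in three isolations. Persistent staining or undetectable GGA3 would mean that this combination of serum and cells cannot answer the question.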